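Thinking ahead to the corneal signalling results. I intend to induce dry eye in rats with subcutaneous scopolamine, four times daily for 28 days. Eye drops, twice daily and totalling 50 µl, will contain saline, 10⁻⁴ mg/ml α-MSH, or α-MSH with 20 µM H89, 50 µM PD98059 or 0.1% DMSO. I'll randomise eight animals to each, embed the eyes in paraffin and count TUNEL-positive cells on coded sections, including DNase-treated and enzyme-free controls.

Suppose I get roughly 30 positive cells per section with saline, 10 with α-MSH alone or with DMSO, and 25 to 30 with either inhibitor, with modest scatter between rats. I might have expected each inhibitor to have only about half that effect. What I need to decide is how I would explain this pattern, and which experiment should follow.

Let's start with what we are counting. TUNEL labels broken DNA ends, so it reports dying cells whatever killed them. Our DNase and enzyme-free controls check the staining, and the DMSO group clears the solvent. That leaves α-MSH preventing about 20 positive cells per section, and either inhibitor bringing back 15 to 20.

Could the inhibitors be killing cells themselves? If they blocked none of the protection, we would see the protected count of 10 plus their own toll. Two chemically unrelated compounds would each have to kill just enough to land at or slightly below the saline value, although toxicity has no reason to stop there. These are also concentrations commonly used on cultured cells, delivered here in drops that drain within minutes. Some toxicity is possible in a stressed epithelium, but lost protection explains the return to baseline more simply.

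Why, then, don't we get half each? We would expect that only if PKA and Erk supplied independent, additive shares. If they lie in one chain, cutting either link removes nearly everything. The same happens if two separate branches must both be active to keep a cell alive. Since H89 also inhibits other kinases, the assignment to PKA is the less certain one.

So we would read the pattern as protection requiring both PKA and MEK–Erk activity, most simply in series, with α-MSH raising cAMP and PKA acting upstream of Erk. To test that order, we should measure corneal phospho-Erk, total Erk and PKA substrate phosphorylation roughly 15 to 30 minutes after dosing, with each inhibitor given with and without peptide. If H89 prevents the Erk rise while PD98059 spares PKA activity, PKA is upstream. If each suppresses only its own pathway, we favour converging branches. We can confirm PKA's role with Rp-cAMPS and run TUNEL on inhibitor-only animals alongside.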